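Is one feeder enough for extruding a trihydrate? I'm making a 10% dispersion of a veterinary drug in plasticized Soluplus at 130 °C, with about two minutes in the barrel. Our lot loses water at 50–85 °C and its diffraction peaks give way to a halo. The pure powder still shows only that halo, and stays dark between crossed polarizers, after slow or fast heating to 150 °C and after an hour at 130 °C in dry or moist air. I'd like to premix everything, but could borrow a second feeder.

Premix everything and use your one feeder. A second feeder earns its place when a hydrate's disorder is short-lived, so that the drug dehydrates and recrystallizes while the polymer is still too stiff to absorb it. Then you would melt polymer and plasticizer upstream, cool them below the recrystallization temperature, and introduce the hydrate right before a strong kneading block.

Your powder stays amorphous beyond your processing temperature and for far longer than your residence time. It will still be disordered when the Soluplus becomes fluid.

For each 100 g of dry product, blend 90 g of carrier with 10 / (1 − w) g of trihydrate, where w is its water mass fraction. Feed this at the throat, ramp to 130 °C, knead once the carrier has melted, and vent the released water. Check that shear does not push the melt beyond the range you examined.

Finish with the normal checks. Look for crystals under polarized light, use calorimetry to look for a separate amorphous drug phase, and measure drug content, residual water, dissolution and storage stability.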